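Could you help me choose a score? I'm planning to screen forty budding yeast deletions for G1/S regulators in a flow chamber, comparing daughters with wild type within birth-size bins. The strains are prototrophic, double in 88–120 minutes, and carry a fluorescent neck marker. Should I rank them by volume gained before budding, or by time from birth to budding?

Most people distrust timing because small newborns wait longer, but your bins take care of that. I'd worry more about a score containing a second variable on which your groups differ, since it sorts them by that variable too. An infrared water index can make one face of a wheat leaf seem wetter than the other, probably because it also senses tissue structure.

Your second variable is growth rate. Over equal times, your slowest strain achieves roughly a quarter less log volume gain than your fastest. It could look like an inhibitor mutant, or have a true delay concealed.

Choose time. Across your range, wild-type daughters born the same size wait about equally long, and slower ones just bud smaller. We assume mutants behave likewise, so verify the pattern with wild type on carbon sources covering those rates. Then, with at least 100 daughters per strain, average the mutant-minus-wild-type differences in median G1 minutes over ten bins.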